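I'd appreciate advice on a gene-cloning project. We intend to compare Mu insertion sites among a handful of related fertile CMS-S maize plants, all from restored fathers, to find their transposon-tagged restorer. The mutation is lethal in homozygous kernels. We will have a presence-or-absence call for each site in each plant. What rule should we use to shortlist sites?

Keep insertions that most of the fertile plants carry, such as three of four, and test any perfect match first. Requiring every plant can discard the gene, because the causal insertion sometimes goes undetected in one. That could be a detection miss, a mix-up or a new restorer elsewhere, and their frequencies are unknown. Retest negatives by PCR with controls, then cross true noncarriers to a CMS-S carrier. Normal kernels point to another restorer, while about half defective indicates the same locus. Accept a candidate only after independent alleles confirm it.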